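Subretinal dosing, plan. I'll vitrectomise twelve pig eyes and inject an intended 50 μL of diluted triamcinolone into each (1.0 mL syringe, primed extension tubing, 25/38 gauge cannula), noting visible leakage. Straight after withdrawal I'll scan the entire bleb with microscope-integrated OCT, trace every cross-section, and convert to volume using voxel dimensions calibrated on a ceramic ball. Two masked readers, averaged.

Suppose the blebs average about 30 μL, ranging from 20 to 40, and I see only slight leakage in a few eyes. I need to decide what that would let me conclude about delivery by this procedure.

I'm comparing an imaged volume with a syringe marking, so could the device simply dispense less? Fifty microlitres is only about 3 mm of plunger travel, and compliant tubing can hold fluid back behind a fine cannula. Priming removes dead space, so I'd roughly expect errors of several microlitres, short of the whole 20. Either way, under-dispensing is part of this procedure. It affects where I assign the loss, but the retina still goes without it.

Does the ball calibration transfer? It should if I image it under fluid in the eye through the same optics, which I'll make sure of. Reading 50 μL as 30 would need about a 16% underestimate on every axis, well beyond likely residual scaling or tracing errors. Using an air-based depth scale would actually inflate the volume.

I'd conclude that this procedure leaves about 60% of the intended volume under the retina, varying from 40 to 80%, even when little leakage is visible. I couldn't say that the missing 20 μL refluxed, or that drug dose tracks volume exactly. Weighing shots from the same assembly would help separate device shortfall from loss in the eye.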